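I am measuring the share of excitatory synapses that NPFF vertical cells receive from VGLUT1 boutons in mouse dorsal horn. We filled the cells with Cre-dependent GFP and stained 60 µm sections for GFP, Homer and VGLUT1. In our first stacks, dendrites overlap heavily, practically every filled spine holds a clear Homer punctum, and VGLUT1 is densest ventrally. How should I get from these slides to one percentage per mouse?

You can use the Homer puncta on your existing slides as the denominator.

Homer undercounts when a cell type has many synapses that stain too faintly to score. That happens on GRPR neurons, where spines often look empty and Cre-dependent PSD95-tagRFP is needed. Your filled spines consistently contain clear puncta, which is the relevant check, so proceed with ordinary counting.

1. Choose several sections per mouse and several regions per section, without looking at VGLUT1. Cover the full depth of the dendritic trees.
2. Image with a 63×/1.4 objective at 0.3–0.5 µm intervals, using Airyscan if available. Keep settings consistent between animals.
3. With VGLUT1 switched off, identify Homer puncta within GFP-filled spines and shafts. Step through adjacent planes to exclude puncta belonging to neighbouring cells.
4. Since the dendrites overlap, overlay a 3 µm grid and pick one punctum per square by a fixed rule, such as nearest to the centre. Gather at least 100 per region.
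5. Switch VGLUT1 on and record whether a labelled bouton directly apposes each chosen punctum.
6. Divide the apposed count by the sampled count. Combine regions in proportion to their share of the cells' puncta to obtain one value per mouse.

The main risk in your experiment is sampling only where VGLUT1 is plentiful. Vertical cell dendrites extend through a considerable depth, so a ventral sample would exaggerate the overall contribution. If you restrict scoring to that zone, either call the result zone-specific or multiply it by the proportion of all the cells' Homer puncta found there.

Report the result as a population fraction, with mice as the replicates. Numbers of synapses per neuron would require sparser labelling and reconstruction of individual cells.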